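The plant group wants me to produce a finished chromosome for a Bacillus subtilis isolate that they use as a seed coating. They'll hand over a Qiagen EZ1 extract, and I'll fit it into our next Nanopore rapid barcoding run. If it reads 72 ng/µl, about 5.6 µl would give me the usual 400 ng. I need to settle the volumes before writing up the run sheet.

That's too much eluate. Going above 2 µl from the EZ1 inhibits rapid library preparation, and although my grounds are only accumulated bench experience, I'll respect the limit. Around 125 ng of unpurified DNA can close a Salmonella chromosome, so I'll take that as my starting value for Bacillus. I'd only bead-clean into water if 2 µl held much less, and at this concentration it holds 144 ng. My run sheet will say 2 µl of extract plus 5.5 µl of water, with no cleanup.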